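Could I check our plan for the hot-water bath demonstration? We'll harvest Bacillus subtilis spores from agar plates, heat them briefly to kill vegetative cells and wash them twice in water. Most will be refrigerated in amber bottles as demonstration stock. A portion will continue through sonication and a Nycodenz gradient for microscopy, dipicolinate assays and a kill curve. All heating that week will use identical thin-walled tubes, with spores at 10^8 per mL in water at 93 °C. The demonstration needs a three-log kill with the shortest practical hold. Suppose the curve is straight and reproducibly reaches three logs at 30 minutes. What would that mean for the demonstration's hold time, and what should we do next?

A straight curve reaching three logs at 30 minutes gives a decimal reduction time of ten minutes for the material tested. Matching the tubes, water, concentration and temperature removes the usual heat-transfer objections, and warm-up in thin-walled tubes is small beside that hold. Amber bottles and a few days of refrigeration should change little, while the initial heat treatment is common to both portions.

The portions do differ afterwards, however. The curve uses sonicated, gradient-purified spores, whereas the demonstration uses spores that have only been washed twice. Plate-grown Bacillus subtilis can remain bound in matrix and mother-cell debris, and water washes do not reliably separate it. Sonication disperses those aggregates, and the gradient removes debris and selects dense spores. The curve therefore describes a preparation the audience will not see.

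That could matter because a clump forms one colony as long as any member survives. With a ten-minute decimal reduction time, clumps of ten would need about 40 minutes to show a three-log fall in colony count. Even if only 1% of the starting colony-forming units were clumps of a hundred, survivors at 30 minutes would roughly double. Less resistant spores retained in the washed stock could pull the other way, so no dependable correction can be calculated.

Repeating the purified curve would not expose this difference, nor would microscopy or dipicolinate assays on that fraction. Since 30 minutes only just meets the target, there is no margin to absorb it.

Treat 30 minutes as established only for the purified spores. Clumping poses a real, though unproven, risk that the demonstration stock needs longer. Next, run a replicated kill curve on the refrigerated stock, handled exactly as for the demonstration, from zero to 90 minutes, and use the shortest hold that consistently gives three logs.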